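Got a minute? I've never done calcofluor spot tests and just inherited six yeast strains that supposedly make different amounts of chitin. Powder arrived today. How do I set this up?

Spot dilutions of all six on YPD with a range of calcofluor doses. More chitin generally means poorer growth, so include the wild-type parent and, if you can get one, a resistant chs3Δ strain.

Dissolve the powder at 10 mg/mL in water, adding a little dilute NaOH if it stays cloudy. Filter sterilize it and freeze aliquots in the dark. Cool autoclaved YPD agar to about 55°C and add dye to 0, 10, 25, 50 and 100 µg/mL (50 takes 0.5 mL of stock per 100 mL). Buffering to pH 6 with 50 mM MES helps keep it dissolved. Let the plates dry overnight in the dark, and start cultures from fresh colonies.

Next morning, dilute the cultures and regrow them for about four hours. Adjust each to OD600 0.5, make four tenfold dilutions in a 96-well plate, and spot 3 µL of each, remixing first because yeast settle fast. Put every strain on every plate, let the spots soak in, and incubate inverted at 30°C. Photograph on days two and three, comparing against the dye-free plate.

If everything grows, try 150 to 200 µg/mL, and if everything dies, go below 10. Other wall defects also cause sensitivity, so check your ranking by staining cells with 10 µg/mL dye for five minutes, washing, and viewing through a DAPI filter.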